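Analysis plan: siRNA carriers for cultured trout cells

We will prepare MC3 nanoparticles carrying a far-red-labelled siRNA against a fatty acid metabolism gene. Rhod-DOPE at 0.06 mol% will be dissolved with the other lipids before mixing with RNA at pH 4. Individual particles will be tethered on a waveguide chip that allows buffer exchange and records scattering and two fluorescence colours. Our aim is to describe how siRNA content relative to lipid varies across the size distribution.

Working expectation. We will provisionally treat rhodamine as a measure of volume. Although a phospholipid label might be expected to stay in the shell, premixed Rhod-DOPE follows volume in MC3–mRNA particles, probably because its negative charge binds it to protonated lipid as the core forms. Reading it as area would make uniformly loaded particles seem to lose half their RNA concentration with each doubling of radius.

Sizing. Scattering will be recorded in 0–30% iodixanol and normalized to silica size standards. A Rayleigh–Gans–Debye fit will supply each particle's radius and refractive index. We will exclude poor fits and the range where scattering ceases to rise with radius.

Optical correction. Both scattering and fluorescence will be corrected for the decaying field. Fluorescence will be divided by exp(−z/d) averaged over the particle, where z is height above the chip and d is the intensity decay length.

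Primary analysis. Particles lacking siRNA will be reported as their own group. For the remainder, log–log fits against radius will give exponents a for siRNA and b for rhodamine. We will interpret b near 3 as volume and b near 2 as area. The fold change in siRNA/rhodamine between two radii will be (r₂/r₁)^(a−b), which we expect to be close to one. A cargo exponent slightly above 3 will be compared with 3r/(r−t), the value for an RNA-free shell of thickness t.

Controls. We will fit log rhodamine against log siRNA intensity, expecting a slope of 1 for volume labelling or 2/3 for surface labelling under uniform loading. A parallel batch with fluorescent PEG-lipid must recover area scaling. Weak declines in intensity/r³ will not be interpreted, because sizing noise generates them.

Limits. The expectation rests on one ionizable lipid, mRNA cargo and median radii around 70–80 nm, and its mechanism has not been tested directly. Our siRNA particles may differ, so the measured exponent will govern the final interpretation.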